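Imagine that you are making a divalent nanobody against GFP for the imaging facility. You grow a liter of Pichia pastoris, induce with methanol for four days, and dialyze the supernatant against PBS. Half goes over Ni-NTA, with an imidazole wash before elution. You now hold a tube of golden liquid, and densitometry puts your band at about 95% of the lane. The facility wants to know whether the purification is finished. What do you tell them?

Tell them it needs another wash, because nanobodies have no color. Your gel compares proteins with other proteins, and it overlooks the yeast pigment bound to yours. Take a spectrum and you will see that pigment as a broad rise near 400 nanometers.

You might reach for high salt, ammonium sulfate or anion exchange, but the color follows the nanobody. Charcoal can cost you most of your protein. What works is one particular detergent, lauryldimethylamine N-oxide, or LDAO. Remember the name, because Triton X-100 does nothing and Empigen does little.

So load your other half. Make every solution in 20 mM Tris, 150 mM NaCl, pH 8.0. Run twenty column volumes of 20 mM imidazole, then twenty of 1% LDAO, then thirty of buffer alone to rinse away the detergent. Elute with 300 mM imidazole.

Expect a colorless product with little loss. The evidence covers only a few related nanobodies, so confirm that absorbance from 350 to 500 nanometers is gone, put the detergent wash on a gel, and compare GFP binding with your first tube.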